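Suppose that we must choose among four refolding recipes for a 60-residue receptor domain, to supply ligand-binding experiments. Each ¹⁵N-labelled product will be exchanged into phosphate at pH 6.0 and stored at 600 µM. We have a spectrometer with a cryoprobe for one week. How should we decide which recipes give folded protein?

Losing amide signals to rapid exchange with water is the familiar worry, but at pH 6.0 it should be minor. More important is that every product starts out concentrated. Substances that cluster can give weaker responses at higher loading, so a screen confined there rejects good candidates. Certain plant flavonols likewise halt bacteria at modest doses but permit growth at higher ones, possibly through clumping.

Here, aggregation would erase the dispersed peaks of the rigid core and spare those of floppy segments, making a successful recipe look like a failure.

An HSQC crowded between 7.8 and 8.5 ppm therefore does not justify refolding again. Record any such product at about 20 µM with many more scans, adding CHAPS in steps to about 10 mM. Compare recipes by their dispersed and total peak counts, using the mildest condition that approaches the expected total. The detergent may hinder binding, so also test without it, observing the ¹⁵N-labelled ligand, if it is a protein, as you add a slight excess of unlabelled domain.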